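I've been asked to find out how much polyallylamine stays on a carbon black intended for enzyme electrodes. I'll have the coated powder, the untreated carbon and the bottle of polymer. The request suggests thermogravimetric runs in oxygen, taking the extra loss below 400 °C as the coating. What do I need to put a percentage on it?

The trace will sum everything that leaves the pan. Oxidized multi-walled nanotubes carrying quaternized PEI lose far more below 400 °C in oxygen than their nitrogen-derived polymer content plus the blank explains, probably because some tube carbon burns too. That isn't established for my materials, but my support is combustible, so I can't assume it's exempt. I'll wash and dry the powder, then measure nitrogen percentages, N, for it, the untreated carbon and this exact polymer. I'll report 100 × (N_coated − N_carbon)/(N_polymer − N_carbon) as estimated wt%, and read the trace qualitatively.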